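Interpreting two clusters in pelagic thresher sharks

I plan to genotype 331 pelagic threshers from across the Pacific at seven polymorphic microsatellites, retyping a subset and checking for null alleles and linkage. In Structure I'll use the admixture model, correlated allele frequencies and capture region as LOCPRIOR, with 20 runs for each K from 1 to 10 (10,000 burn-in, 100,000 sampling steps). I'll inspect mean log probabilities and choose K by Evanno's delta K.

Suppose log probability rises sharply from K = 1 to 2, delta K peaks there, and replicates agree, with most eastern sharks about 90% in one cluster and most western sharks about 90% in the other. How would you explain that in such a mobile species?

Structure responds to allele frequency differences, finding groups that reduce departures from Hardy-Weinberg and linkage equilibrium. So I would first ask whether your pattern could appear in one freely mixing population.

Delta K cannot select K = 1, and LOCPRIOR gives the model your geography, so together they might seem able to manufacture an east-west split. However, LOCPRIOR estimates how informative the locations are and generally discounts them when the genotypes disagree. With no structure, you would expect flat or falling log probabilities and assignments that are similar across regions or unstable between runs. A sharp gain from K = 1 with repeatable, opposite 90% memberships is far beyond that. The prior may sharpen the memberships, but it is unlikely to have created the division. A run without it and a look at r will show how much it contributes.

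Genotyping artefacts could also track geography if regions were processed separately. They would need to cause substantial, consistent allele shifts or dropout, and your retyping and null allele checks make that unlikely, particularly if the retyping mixes regions and several loci support the split.

I would read this as real differentiation between eastern and western Pacific threshers, maintained by low gene flow. Being able to swim far does not mean breeding far away. These sharks bear very few live young, have no drifting larvae, and often associate with productive margins and seamounts. The vast open stretch of the East Pacific Barrier, plausibly reinforced by fidelity to mating and pupping areas, could keep them apart. Because microsatellites are inherited from both parents, female homing alone would not suffice if males mixed freely. The remaining 10% need not represent recent interbreeding, since shared alleles and seven loci leave assignment uncertainty. Treat them as at least two stocks, and use mitochondrial and further nuclear sequences to judge how old the separation is.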